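A dim brainstem on an MRI scan, a day after manganese is injected into mouse cortex, seems to show that little tracer travelled there. Yet such targets can brighten within hours and then fade, probably because removal overtakes supply. An endpoint records only what is left of an effect.

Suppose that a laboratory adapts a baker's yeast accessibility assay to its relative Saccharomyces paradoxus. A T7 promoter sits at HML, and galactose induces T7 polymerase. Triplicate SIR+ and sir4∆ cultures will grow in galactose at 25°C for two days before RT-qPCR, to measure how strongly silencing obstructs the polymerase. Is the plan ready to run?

Here too, one reading comes long after the stimulus, when an early contrast may have faded. Galactose takes the place of the injection, and the difference between strains that of the bright signal. A small ratio could be mistaken for weak silencing in this species.

In baker's yeast, silenced HMR blocks the polymerase about 200-fold after two hours, but only about 2.5-fold under continuous induction. With another species and locus, such leakage is a suspicion that needs a pilot. Pre-grow in 2% raffinose, add galactose to 2%, and sample at 0, 0.5, 1, 2, 4 and 8 hours, alongside a two-day culture. A falling ratio would confirm the suspicion. Compare strains when the sir4∆ signal is strong and SIR+ remains near baseline.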